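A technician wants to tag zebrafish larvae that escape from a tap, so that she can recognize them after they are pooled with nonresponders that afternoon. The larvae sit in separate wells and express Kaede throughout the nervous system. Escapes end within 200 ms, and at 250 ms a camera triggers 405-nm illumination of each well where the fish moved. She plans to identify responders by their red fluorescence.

**When would light at 250 ms be too early?**

It can be too early when CaMPARI2 is recording a brief burst, which usually labels better with pulses starting at 500-750 ms. Evidence across labs is mixed, so users should pilot several onsets.

**Does that concern apply to these larvae?**

It does not. Kaede converts regardless of calcium, so there is no activity-dependent state to wait for. The camera decides which fish are marked.

**What should she do?**

She should keep her trigger, give enough light for visible conversion, and sort by red fluorescence as intended.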